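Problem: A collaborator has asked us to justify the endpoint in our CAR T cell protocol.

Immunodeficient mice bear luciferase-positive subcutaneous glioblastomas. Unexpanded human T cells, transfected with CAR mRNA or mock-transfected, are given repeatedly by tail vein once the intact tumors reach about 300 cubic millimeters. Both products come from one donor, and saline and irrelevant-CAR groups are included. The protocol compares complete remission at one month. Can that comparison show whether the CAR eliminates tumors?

Keep one-month remission as the primary endpoint. Define remission beforehand as no palpable tumor and bioluminescence at background, randomize by starting tumor size, and score the animals blind. Compare the CAR group with each T cell control using Fisher's exact test, and give confidence intervals for the differences. Count animals removed for tumor growth as failures, and monitor all groups for graft-versus-host disease.

This endpoint does break down when unexpanded human T cells are injected directly into the bed of an almost completely resected subcutaneous xenograft. There, a tiny remnant faces a very high local concentration of donor cells, and even cells without a CAR can cure most or all animals. Tumor burden over days 2–8 is then the better comparison.

Your protocol delivers cells through the circulation to an established, intact mass, so those conditions are absent. There is no reason to borrow that high control remission rate or to move the endpoint forward. Calculate group sizes from the remission rates expected in your own model and proceed.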